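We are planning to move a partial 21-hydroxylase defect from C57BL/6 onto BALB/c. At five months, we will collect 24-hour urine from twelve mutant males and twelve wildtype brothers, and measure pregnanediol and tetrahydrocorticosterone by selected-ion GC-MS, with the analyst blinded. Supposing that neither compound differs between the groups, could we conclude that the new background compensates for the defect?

That conclusion would rest on two excreted products standing in for a whole pathway. A metabolite can report on its precursor only if the animal sends enough material down that route, and routes familiar from one species or sex may be minor in another. A flat result can then coexist with a large disturbance upstream.

Pregnanediol is the familiar human product of progesterone, whereas mice go on to hydroxylate steroids extensively. It may still carry some signal, but an unchanged level cannot show that progesterone is normal. As for tetrahydrocorticosterone, on C57BL/6 it distinguishes genotypes only in females, since even wildtype males excrete no detectable amount. If BALB/c is similar, you could begin mapping a protective gene that does not exist.

The compound to examine is tetrahydroprogesterone with three further hydroxyls, tentatively placed at 6, 11 and 16. It marks mutants of both sexes, though the evidence covers just one C57BL/6 line at 20 weeks. Repeat the full-scan comparison on BALB/c, ideally with age-matched C57BL/6 mutant males as a reference, and retain unidentified peaks. After methyloxime-trimethylsilyl derivatisation, look for the predicted mass of 683 and fragments at m/z 652 and 562, using the rest of the spectrum and the retention index to exclude tetrahydrocortisol. Measure plasma progesterone too, and consider compensation only if that also moves towards wildtype values.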